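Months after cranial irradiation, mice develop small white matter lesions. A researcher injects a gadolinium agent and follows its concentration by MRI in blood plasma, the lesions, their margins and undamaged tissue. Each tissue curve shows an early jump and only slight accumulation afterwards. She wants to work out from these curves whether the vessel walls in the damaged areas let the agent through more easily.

Tissue contains agent both inside and outside vessels. The inside contribution is vp × Cp, where vp is fractional plasma volume and Cp is plasma concentration. Agent escapes at rate P × S × Cp, with P the permeability and S the wall area per tissue volume. With slow leakage and negligible return,

Ct(t) = vp Cp(t) + PS ∫Cp dt.

Plotting Ct/Cp against (∫Cp dt)/Cp gives intercept vp and slope PS. Doubling either P or S doubles this Patlak slope, so slopes alone cannot answer her question.

Since additional vessels raise both S and vp, she should report vp and the contrasts from both `PS ~ region` and `PS ~ region + vp`, with regions repeated within mouse.

However, cylinders of radius r have surface-to-volume ratio 2/r, so PS is proportional to P × vp/r. If a lesion has fewer vessels, twice as wide and twice as permeable, its slope at a given vp is unchanged. A contrast lost on adjustment therefore cannot exclude leakier walls.

Laboratories report both higher and lower vp in lesions and margins, so she must check the direction in her mice.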